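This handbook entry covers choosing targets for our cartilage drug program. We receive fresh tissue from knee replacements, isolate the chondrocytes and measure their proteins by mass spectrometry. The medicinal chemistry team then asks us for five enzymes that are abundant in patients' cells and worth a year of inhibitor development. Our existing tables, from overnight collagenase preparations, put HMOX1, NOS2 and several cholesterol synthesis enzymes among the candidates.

1. Hold the current shortlist. Live isolation induces these very proteins, so their abundance may reflect preparation. Faster digestion with translation inhibitors still permits signaling and protein loss.
2. Fix new cartilage immediately, before digestion, to arrest that response. Give 1.5 g of fragments 2 hours in 0.1% paraformaldehyde at 4°C, then wash with PBS. Histological 4% may impair recovery.
3. Release the cells at 37°C with 0.1% pronase for 1 hour, then 0.1% type I collagenase overnight with agitation. Light fixation leaves the matrix digestible.
4. Strain, pellet and wash away the enzymes. Use 5% SDS lysis, S-Trap digestion and data-independent acquisition, which provide about 7,000 proteins to rank.
5. For the first few donors, also fix matched tissue after digestion as a control. Unless fixing first gives markedly lower HMOX1 and NOS2, investigate delays and fragment size.
6. Nominate targets from the samples fixed first. Confirm finalists in tissue sections, because these preparations only approximate the joint and surface proteins may be cleaved.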